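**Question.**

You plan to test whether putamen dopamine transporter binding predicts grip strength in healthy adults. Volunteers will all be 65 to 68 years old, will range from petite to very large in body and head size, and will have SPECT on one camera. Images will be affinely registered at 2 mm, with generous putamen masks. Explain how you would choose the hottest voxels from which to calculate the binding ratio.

**Model answer.** Age is the obvious confounder, but a three-year range leaves it little room to act. More important is that participants vary in size, and size affects how their images are processed. A score lifted by a side characteristic favours whoever has most of it. Protein interaction predictors show this: those that often guess that a protein binds itself, an easy bet, appear better at discovering partners.

Here, taking the same number of voxels from everyone would favour small heads, whose striata are overenlarged by registration and would be sampled only at their peak. Since smaller people tend to grip less strongly, this could create a negative association or conceal a positive one.

The count should follow registered striatal volume. Native volume scales as about intracranial volume^0.4, so registered volume scales as DET^0.6, DET being the native-to-template affine determinant. I would remove any voxel-size scaling from the matrix, calculate DET, and average round(1250 × DET^0.6) voxels per side. Because correction is incomplete, I would also include DET in the grip regression.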